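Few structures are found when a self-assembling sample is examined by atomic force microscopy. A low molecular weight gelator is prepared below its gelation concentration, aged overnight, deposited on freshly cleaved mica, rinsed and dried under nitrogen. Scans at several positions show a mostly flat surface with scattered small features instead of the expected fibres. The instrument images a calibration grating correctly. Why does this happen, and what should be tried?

Most likely there are few fibres to find, because the sample is too dilute. Fibres can form below the gelation concentration, but only above a critical aggregation concentration. Prepare a series spanning the gel point, and touch mica briefly to a real gel as a positive control.

Fibres may also be washing off, particularly if they are negatively charged like mica. Compare rinsed and unrinsed samples after ten minutes of adsorption. If rinsing removes them, try aminosilane-treated or polylysine-coated mica, or graphite for hydrophobic fibres. Include a solvent blank, and remember that drying alone can create fibres.

If even the gel shows little, use gentle tapping mode and zoom out to check whether the tip has swept material aside. If scans stay empty, check a wet, unrinsed drop by differential interference contrast microscopy for large bundles, which might not stick to the surface. Cryo-TEM or SAXS can establish what is present in solution.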